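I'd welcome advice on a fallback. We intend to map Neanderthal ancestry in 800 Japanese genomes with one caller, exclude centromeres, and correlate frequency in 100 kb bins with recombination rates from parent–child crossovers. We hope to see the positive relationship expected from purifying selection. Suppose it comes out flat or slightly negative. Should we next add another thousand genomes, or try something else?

Many would worry that introgression distorts recombination rates inferred from linkage disequilibrium, but yours come from observed crossovers.

I would look instead at what else differs between the bins you are comparing. When a second trait lifts a score, whichever group has more of that trait gets undeserved credit. Plant breeders meet this pattern with a wilt fungus: the least stunted families look resistant, yet can carry the most fungus, probably because fast development goes with both.

Your second trait is how easily a tract is recognised. Low recombination leaves physically longer tracts, which callers find more readily. This probably inflates the relative ancestry of those bins and could cancel the positive trend, leading you to dismiss real selection. More genomes won't recover a tract that is missed in every carrier.

Spend the effort on two more callers. Neanderthal maps are known to match poorly over tens to hundreds of kilobases, with good agreement arriving only at several megabases, and their fine-scale correlation with recombination can change sign with the caller or posterior threshold. Build each map from mean posteriors and from thresholded calls, split it into scales with Haar wavelets, and find where the maps converge. Test recombination there, jackknifing over chromosomes and checking gene density, and report any negative fine-scale value as a suspected artefact.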